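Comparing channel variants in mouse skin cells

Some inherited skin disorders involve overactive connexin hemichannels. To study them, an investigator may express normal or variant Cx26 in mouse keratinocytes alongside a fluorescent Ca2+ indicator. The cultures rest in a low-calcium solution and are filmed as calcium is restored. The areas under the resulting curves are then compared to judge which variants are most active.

Choose the resting solution to preserve the cells' full response. Keratinocytes can answer restored Ca2+ with a short spike and then a slow wave, perhaps released from internal stores, that supplies most of the area. Dropping from 60 to 20 µM to open more channels can eliminate this wave and obscure differences between variants. Because this behavior is not established across species, test several concentrations around 60 µM, each for 15 minutes before raising Ca2+ to 2 mM. Adopt the one that retains both phases and best distinguishes untreated from blocker-treated cultures.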